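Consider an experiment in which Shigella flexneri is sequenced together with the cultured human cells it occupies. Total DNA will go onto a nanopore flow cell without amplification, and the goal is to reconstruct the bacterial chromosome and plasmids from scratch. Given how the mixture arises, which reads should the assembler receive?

Unamplified DNA retains its methylation. Shigella's Dam enzyme, which mammals lack, writes 6-methyladenine (6mA) at its recognition sites. That mark is therefore positive evidence of bacterial origin, whereas failure to align to the host is something human reads can share. Indeed, assembling everything unaligned from this mixture makes false plasmids of human repeats and tangles the chromosome with the largest plasmid. Marked reads recover the chromosome, sometimes in a few pieces, and the real plasmids.

The procedure follows: basecall with a 6mA model, subtract human-aligned reads, and assemble only those remaining with at least one methylated Dam site.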